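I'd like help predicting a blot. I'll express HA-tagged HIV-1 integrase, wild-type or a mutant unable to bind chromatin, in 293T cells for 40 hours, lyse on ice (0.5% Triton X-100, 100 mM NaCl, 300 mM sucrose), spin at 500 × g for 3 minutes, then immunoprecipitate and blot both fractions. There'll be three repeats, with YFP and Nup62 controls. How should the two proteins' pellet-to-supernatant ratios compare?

Your lysis buffer is essentially cytoskeletal buffer, so the 500 × g pellet will contain extracted nuclei, with their lamina and attached cytoskeleton as well as chromatin. Integrase is also poorly soluble when purified, which raises the question of whether it could pellet without binding chromatin.

To erase your comparison, that would have to account for most of the integrase in the cell, or the mutation would have to cause substantial aggregation. Nothing here points to either. Three minutes at 500 × g won't sediment oligomers or small free aggregates, and general trapping should affect both proteins similarly. Wild-type integrase, meanwhile, is tethered to chromatin by endogenous LEDGF/p75, and that attachment largely survives Triton at 100 mM NaCl. Nonspecific retention may leave a faint mutant band in the pellet, but is unlikely to close the gap.

Expect a clearly higher pellet-to-supernatant ratio for wild type. It should give a strong pellet band, with some soluble protein if expression exceeds the available tethering sites, while the mutant should be mostly in the supernatant. YFP should be soluble and Nup62 should stay largely with the extracted nuclei, confirming lysis and nuclear recovery.

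Release the pellet with nuclease and higher salt before immunoprecipitation, bring both fractions to the same buffer, and load equal cell equivalents. Calculate the ratio within each sample, so that differences in expression largely cancel across your three repeats.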